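When a response needs only part of the available machinery, you can remove a good deal and see nothing. Take vascular smooth muscle. Inhibit cyclic AMP signalling and protein phosphorylation falls, yet a large dose of agonist can still exert its full effect on calcium. Probably a small pool of kinase does that whole job. So you cannot work backwards from preserved function to preserved molecules.

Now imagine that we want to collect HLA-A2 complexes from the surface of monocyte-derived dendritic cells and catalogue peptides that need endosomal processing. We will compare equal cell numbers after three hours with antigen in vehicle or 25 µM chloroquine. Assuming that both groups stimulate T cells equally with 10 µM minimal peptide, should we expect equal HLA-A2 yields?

Put peptide in place of agonist, T cells in place of calcium, and HLA-A2 in place of kinase. The T cells are probably saturated, so their agreement promises little. In fact, on limited evidence, this chloroquine treatment can lower surface HLA-A2 without disturbing that response. Your yield may drop, and peptides lost with it would enter your catalogue as endosomal products.

So stain HLA-A2 on both groups before harvesting. If it falls, call the missing peptides chloroquine-sensitive, and test their routes with proteasome and cathepsin S inhibitors that preserve HLA-A2 and viability. Make separate assignments with and without 100 ng/ml LPS during the pulse, since activating TLR4 can make an antigen's presentation require the proteasome.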